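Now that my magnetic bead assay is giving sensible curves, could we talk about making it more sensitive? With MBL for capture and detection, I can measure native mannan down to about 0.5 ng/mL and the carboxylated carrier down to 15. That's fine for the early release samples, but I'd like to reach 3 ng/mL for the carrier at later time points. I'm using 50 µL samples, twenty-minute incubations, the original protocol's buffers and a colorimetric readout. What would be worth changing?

I'd start with more calcium. The usual 5 mM can leave human MBL binding carboxylated mannan poorly, even though calcium vastly exceeds the carboxylates. Compare your current buffer with Tris saline containing 0.05% Tween 20 and 5, 30 or 100 mM CaCl2, keeping each level through capture, washes and detection. Take the lowest level where the carrier's signal above blank plateaus, and run your standards in it. Expect only partial recovery, which may vary with the carrier. Exchange samples containing citrate or phosphate first, since these tie up or precipitate calcium.

Longer capture and a larger sample could plausibly supply the rest of the fivefold gain, as twenty minutes may leave much of the carrier uncaptured. Try 200 µL for 60 to 90 minutes with good mixing, keeping the bead amount and final readout volume unchanged. Extend detection to 45 minutes too. Keep washes brief, since weakly bound carrier can come off.

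Next, titrate the detection MBL twofold either way, judging by separation from the blank. If your label is HRP and the blanks are near the reader's floor, a chemiluminescent substrate is worth trying. If nonspecific binding dominates, improve blocking and move the beads to fresh wells before developing instead.

Compare conditions using 0, 3 and 15 ng/mL carrier in real release medium, then confirm the winner with about six replicates, aiming for a CV under 20% at 3 ng/mL. If you still fall short, concentrate late samples fivefold by centrifugal ultrafiltration, checking recovery with a spiked sample.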